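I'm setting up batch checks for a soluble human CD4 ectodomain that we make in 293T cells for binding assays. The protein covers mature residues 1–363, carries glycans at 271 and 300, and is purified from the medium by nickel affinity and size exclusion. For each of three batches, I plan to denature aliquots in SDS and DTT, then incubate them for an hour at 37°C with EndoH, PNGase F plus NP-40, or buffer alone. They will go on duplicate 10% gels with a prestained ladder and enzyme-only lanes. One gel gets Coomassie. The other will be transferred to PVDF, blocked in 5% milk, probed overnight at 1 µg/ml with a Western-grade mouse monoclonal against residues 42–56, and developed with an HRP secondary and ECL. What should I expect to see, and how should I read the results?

Expect the untreated protein at roughly 45 to 50 kDa, perhaps as a slightly broad band. PNGase F should sharpen it and lower it by about 4 to 6 kDa, toward the polypeptide mass of around 41 kDa plus your tag. A band between those positions would most likely mean that one glycan remains.

EndoH is easier to misread. Secreted proteins are often assumed to be fully resistant, but a glycan can pass through the Golgi and remain high-mannose or hybrid. For CD4, I think that is quite likely at one site, so a drop of about 2 kDa, or a doublet, would be compatible with good material. Rejecting a batch for that would risk discarding normal protein.

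The digested lanes also contain things your buffer control lacks. PNGase F runs near 35 kDa and could pass for a CD4 fragment on Coomassie, while untagged EndoH runs near 29 kDa, but your enzyme-only lanes and the blot will identify both. NP-40, which protects PNGase F from SDS, may slightly distort a lane but is unlikely to mimic a clean shift of this size. Digestion also converts the glycosylated asparagines to aspartates, yet your epitope lies over 200 residues away, so the antibody should recognize every form. Prestained markers give only approximate masses, which matters little when you compare neighboring lanes.

Run it as planned, and judge the batches by whether they share the same starting mobility, EndoH pattern and single PNGase F product. Use Coomassie for proportions and the blot for identity, since ECL can exaggerate minor bands. Antibody-reactive bands below the deglycosylated product suggest clipping, while a batch that EndoH alone shifts all the way down, when the others resist, probably has underprocessed glycans. Matching patterns establish consistent size and glycan processing, with folding and activity left to your binding assay.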